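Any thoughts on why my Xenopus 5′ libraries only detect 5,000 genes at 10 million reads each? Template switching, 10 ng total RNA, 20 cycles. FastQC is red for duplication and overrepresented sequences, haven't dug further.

Most likely, artefacts or a few overamplified molecules are taking most of your reads. I would expect 10,000 genes or more from most Xenopus samples. FastQC often flags good 5′ libraries, so first identify the top overrepresented sequences and check your mapping and gene assignment rates.

1. If the sequences match your oligos, you have TSO concatemers, RT primer byproducts or adapter dimers. Use a 5′ biotinylated TSO, reduce the RT primer, and add a 0.7 to 0.8× bead cleanup. If an oligo-dT primer's sequence shows up in either orientation, 5′ biotin-TEG on that primer may suppress its byproducts, so compare it with the unmodified version on the same RNA.
2. If they are ribosomal or mitochondrial RNA, use oligo-dT priming or select poly(A) RNA from a larger input. Mitochondrial RNA is especially abundant in eggs and early embryos.
3. If reads map well but collapse to few molecules, capture was poor. Check RNA integrity, clean up yolky extracts, use fresh TSO, and try 50 to 100 ng. Choose cycles by qPCR, probably 12 to 15 in total, and include UMIs.
4. If reads map but miss genes, incomplete 5′ annotation may be responsible. Use current Xenbase models, check strandedness, and extend genes about 500 bases upstream. Trim the TSO and leading Gs, and in X. laevis check for multimapping losses between L and S homeologs.

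Before remaking anything, subsample to 2 and 5 million reads. If gene detection has already plateaued and the counting is sound, deeper sequencing will not help and you need new libraries.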